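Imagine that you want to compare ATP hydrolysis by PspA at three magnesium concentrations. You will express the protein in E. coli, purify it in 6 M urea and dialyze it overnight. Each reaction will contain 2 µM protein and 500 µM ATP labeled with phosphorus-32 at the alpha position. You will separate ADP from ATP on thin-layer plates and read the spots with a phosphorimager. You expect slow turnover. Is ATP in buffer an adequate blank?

Now, there is an experiment very like this in which I would say no. Synechocystis PspA that has been through urea and dialysis can show traces of ATP and ADP by mass spectrometry before anyone adds ATP. When your claim rests on a little unlabeled nucleotide, you need to extract untreated protein and buffer blanks too.

But ask what your detector sees today. A phosphorimager sees radioactivity, and all of that comes from the ATP you pipetted in. Ordinary ADP makes no spot, whether it enters with the protein or from a dirty tube. And with a 250-fold excess of ATP over protein, a trace of unlabeled nucleotide won't appreciably dilute the label. An extra extraction would use up protein without changing your answer.

What can give you background is labeled ADP already in the stock or formed spontaneously, and ATP in buffer measures both. So run that blank at each magnesium concentration and time point. Subtract its fraction converted from the reaction's, multiply by 500 µM, and compare the initial slopes.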